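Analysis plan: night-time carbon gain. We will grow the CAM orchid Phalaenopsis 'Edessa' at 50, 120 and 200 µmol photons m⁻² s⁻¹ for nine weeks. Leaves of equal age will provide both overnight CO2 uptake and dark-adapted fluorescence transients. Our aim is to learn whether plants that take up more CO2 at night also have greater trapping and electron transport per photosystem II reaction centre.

A hasty regression could present a model-dependent flux difference as a link with carbon gain. Contrasts between light treatments can lose significance or reverse after correction for connectivity, the sharing of excitation between photosystem II units.

We will therefore extract fluorescence at 50, 100 and 300 µs, 2 ms (FJ) and the maximum (Fm), and calculate:

W = (F100 − F50)/(FJ − F50)
WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5)
VJ = (FJ − F50)/(Fm − F50)
C = (WE − W)/[VJ × W × (1 − WE)]

Every treatment test and CO2 regression will be run twice, using standard fluxes and fluxes multiplied by their own trace's 1 + C.

Why might the slope change? Estimated connectivity is higher in low light, so correction raises those plants' fluxes proportionally more while CO2 uptake stays fixed. Greater sharing is the probable cause, though the corrected values are not proven more accurate.

We will rely on associations that survive both calculations and label the others as dependent on the connectivity model.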